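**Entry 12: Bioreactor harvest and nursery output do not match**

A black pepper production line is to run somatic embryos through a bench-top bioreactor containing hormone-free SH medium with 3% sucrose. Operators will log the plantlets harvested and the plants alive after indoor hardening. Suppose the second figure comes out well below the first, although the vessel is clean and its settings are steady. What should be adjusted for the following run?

**First suspect.** Look at the conversion sugar before altering aeration. Black pepper converted in liquid with 3% sucrose forms weak taproots, and hardening kills about half the plantlets even after a passage on charcoal rooting medium. With 3% glucose, plantlets are less glassy, have thick, branching taproots and nearly all survive. Bioreactor plantlets also survive well after glucose conversion. The advantage is known in Karimunda and Sreekara, and glucose is a reasonable default for other pepper cultivars.

**Correction.**

1. Raise the inoculum on hormone-free SH with 1% sucrose, in darkness at 25°C. Embryo numbers barely rise in 3% glucose.
2. Fill the reactor with sterile, hormone-free SH at pH 5.8, with 3% glucose replacing all the sucrose.
3. Load embryos that have reached at least the torpedo stage. Run for 30 days with 16 hours of light daily, exchanging the medium at the midpoint.
4. Pot the harvest directly into equal parts sand and potting soil, and hold it under moistened clear bags for 15 days at 25 ± 2°C.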